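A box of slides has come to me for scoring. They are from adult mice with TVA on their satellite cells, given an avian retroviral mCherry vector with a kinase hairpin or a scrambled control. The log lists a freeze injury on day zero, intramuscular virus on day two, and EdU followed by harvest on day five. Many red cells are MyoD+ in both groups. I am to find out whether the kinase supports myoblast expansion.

Slides like these arise when injury drives satellite cells to express MyoD and divide, making them easy RCAS targets.

That would ruin a quiescence experiment. There I'd give concentrated virus repeatedly by tail vein without injury, piloting it because labs' results conflict. I'd expect three-week labeled controls over 95% Pax7+ and under 5% MyoD+, and read extra MyoD and red fibers as activation.

Here the injury deliberately starts the expansion we're measuring, so abundant MyoD is normal. I'll compare the EdU+ fraction of red single cells between groups, mouse by mouse.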